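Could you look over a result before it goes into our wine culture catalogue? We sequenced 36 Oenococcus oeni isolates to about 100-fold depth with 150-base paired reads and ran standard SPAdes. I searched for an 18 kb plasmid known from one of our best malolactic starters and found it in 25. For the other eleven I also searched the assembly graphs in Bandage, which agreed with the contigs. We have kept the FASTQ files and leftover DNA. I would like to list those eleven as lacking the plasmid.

Your two searches examined products of the same simplification process, so their agreement is really one observation. SPAdes can erase a plasmid from both contigs and graph while the reads still hold enough to rebuild it. Neither 100-fold depth nor 25 successful recoveries excludes that. I cannot give you a loss rate for Oenococcus, so test all eleven directly.

1. Align each isolate's trimmed reads to a reference combining its own assembly and the plasmid, which exposes shared sequence as ambiguous.
2. Divide covered plasmid bases by plasmid length, and median plasmid depth by median chromosomal depth. Take cutoffs from your starter and a confirmed noncarrier.
3. Accept almost complete coverage at starter-like relative depth as carriage. Hits limited to insertion sequences do not count, and faint coverage may mean contamination or a few carrier cells.
4. Run plasmidSPAdes and repeat the search. It misses plasmids at chromosomal depth, so an empty result cannot overrule the alignment.
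5. Settle doubtful isolates by PCR on the leftover DNA.

Catalogue those without plasmid-specific coverage as "not detected in the reads".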